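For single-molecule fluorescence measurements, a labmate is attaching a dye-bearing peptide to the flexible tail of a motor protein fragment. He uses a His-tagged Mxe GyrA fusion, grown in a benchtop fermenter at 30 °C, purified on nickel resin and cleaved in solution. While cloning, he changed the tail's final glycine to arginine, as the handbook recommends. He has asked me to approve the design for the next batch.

I would restore the glycine. Arginine's ready cleavage can begin inside the cells, turning as much as half the fusion into a fragment that will never accept the peptide. Neither the fermenter nor the nickel purification prevents that. Glycine generally keeps around nine tenths intact, and its sluggish release is manageable with 200 mM MESNA, pH 7.4, at room temperature for at least 12 hours. This has not held uniformly elsewhere, so he should grow both versions in small cultures and compare free intein on thiol-free gels, along with final conjugate yield.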